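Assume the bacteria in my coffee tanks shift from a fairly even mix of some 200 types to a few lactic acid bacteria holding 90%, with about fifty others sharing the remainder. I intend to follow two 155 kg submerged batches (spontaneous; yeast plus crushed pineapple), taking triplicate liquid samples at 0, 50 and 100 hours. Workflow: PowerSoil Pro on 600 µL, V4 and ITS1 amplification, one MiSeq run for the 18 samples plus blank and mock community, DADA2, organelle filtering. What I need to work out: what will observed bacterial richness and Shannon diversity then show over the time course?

Let's put numbers on the community first, then ask whether our workflow could hide the change. With 200 equally abundant types, Shannon diversity is ln 200, or 5.3, so a fairly even mix gives us about 5. If three lactic acid bacteria later hold 30% each, they contribute about 1.1, and fifty others at 0.2% each add 0.6. That brings us to 1.7, with 53 types.

Could we miss the rare ones through shallow sequencing? Twenty samples with two markers make forty libraries, so an ordinary MiSeq run should give roughly 100,000 or more reads each. Even with only 20,000 usable reads, a type at 0.2% gets about forty. We would need to fall to a couple of thousand before losing many. Coffee and pineapple organelles will take a share, especially at time zero, but even losing 90% of 100,000 reads leaves about fifty for each starting type.

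Could DNA from dead bacteria keep richness high? The kit will extract it, but lactic acid bacteria typically take over by multiplying enormously. With a roughly hundredfold to thousandfold rise in total bacteria, a vanished type that began at 0.5% falls to 0.005% or less, even if all its DNA survives. That is about one read or fewer in 20,000. We may pick up some stragglers in deep libraries, but they will barely move Shannon.

So we should see both measures fall: observed richness from around 200 to roughly 50–60, and Shannon from about 5 to roughly 1.5–2.1 in natural log units, depending on how the dominant types divide their share. Counts will be approximate because V4 merges some relatives and DADA2 can split differing gene copies. Compared at equal depth after organelle filtering, both batches should show the decline, with the 50-hour samples revealing how early it happened.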